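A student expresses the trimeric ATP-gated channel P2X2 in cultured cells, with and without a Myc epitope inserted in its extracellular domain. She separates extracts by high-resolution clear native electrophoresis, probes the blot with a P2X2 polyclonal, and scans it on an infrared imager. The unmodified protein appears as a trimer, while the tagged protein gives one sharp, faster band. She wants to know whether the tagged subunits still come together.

**Why could "no trimers form" be the wrong conclusion?** The scanner records bound antibody, and even a polyclonal may recognize loose subunits while overlooking mutant trimers.

**What should she do next?** She should probe duplicate native blots for P2X2 and Myc, titrating each antibody. Because both can miss trimers, she should also record ATP-evoked currents, with untransfected cells as controls.

**How should she decide?** A specific trimer band on either blot establishes some assembly. Finding only smaller forms on both, with reduced current despite normal surface delivery, supports impaired assembly or stability.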